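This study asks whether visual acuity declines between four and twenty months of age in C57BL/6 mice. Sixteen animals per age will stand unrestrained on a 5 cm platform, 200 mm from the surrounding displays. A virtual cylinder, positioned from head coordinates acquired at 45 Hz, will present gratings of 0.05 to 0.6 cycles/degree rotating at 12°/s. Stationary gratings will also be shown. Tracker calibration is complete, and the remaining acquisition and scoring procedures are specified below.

The usual approach is to recenter the cylinder as promptly as tracker noise permits, which overlooks the animal's reaction to recentering. A quick shift enlarges the stripes on one side and can alarm a mouse as a looming object would. Its reaction displaces the cylinder again, sustaining an oscillation. This could lower apparent acuity by an unknown amount, possibly unequally between ages. We will therefore slow recentering on purpose.

**Center calculation.** The center will be c[t] = (p[t] + ... + p[t−N+1])/N, where p is head position and the buffer is preloaded with the first valid sample. N will begin at 30, or about 0.7 seconds. Grating rotation and scored head angles will bypass the average. Speed-adaptive filters and dead zones are excluded because both pass abrupt, large movements.

**Tuning.** Live behavior will determine the final window, since neither dummies nor replays respond to the display. Before testing, we will log head and center positions in mice of both ages and identify bouts in which shifts and abrupt head movements trigger each other. N will be raised gradually until the bouts cease, then frozen for both groups. Support for this precaution is observational, and no optimal filter is established. Any alteration to software, frame rate or latency will prompt a fresh check.

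**Geometric error.** Logged offsets will be divided by screen distance to estimate the maximum spatial frequency error. An 8 mm offset gives about 4%, which disappears as the mouse comes to rest.

**Outcome.** The response will be the fraction of frames with head velocity within 9°/s of stimulus velocity, minus the fraction obtained by scoring stationary trials against the same trace. Each animal's acuity will be the half-maximum point of a logistic fitted to the falling limb. Before comparing ages, we will confirm that young mice peak around 0.2 cycles/degree, with thresholds around 0.4.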